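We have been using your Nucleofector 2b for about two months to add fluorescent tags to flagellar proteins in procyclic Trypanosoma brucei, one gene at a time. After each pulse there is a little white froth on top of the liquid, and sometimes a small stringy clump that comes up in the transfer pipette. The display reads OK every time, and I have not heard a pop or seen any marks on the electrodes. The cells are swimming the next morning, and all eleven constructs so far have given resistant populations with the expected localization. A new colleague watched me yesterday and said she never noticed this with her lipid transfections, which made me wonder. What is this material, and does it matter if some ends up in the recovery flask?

Both are normal, and a little in the recovery flask does no harm. The froth is tiny gas bubbles formed at the electrodes during the pulse, stabilized by protein. The stringy clump is mostly DNA and debris from the fraction of cells that the pulse kills. Lipid transfection involves no electrical pulse, so your colleague wouldn't have seen either.

With OK readings, swimming cells and eleven successes out of eleven, there is nothing to change. Keep moving the cells promptly into warm medium, and rinse the cuvette with a little medium to collect the rest. Leave the clump behind if that's easy, but don't lose liquid or pipette hard trying to deal with it.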